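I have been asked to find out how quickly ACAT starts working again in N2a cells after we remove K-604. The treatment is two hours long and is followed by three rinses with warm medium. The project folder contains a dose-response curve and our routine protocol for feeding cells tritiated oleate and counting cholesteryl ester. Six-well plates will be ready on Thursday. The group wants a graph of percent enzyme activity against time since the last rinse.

My first thought is to reuse the oleate protocol, but its signal depends on both working enzyme and the cholesterol within reach. That pool grows within minutes of inhibition. After rinsing, labeling could shoot past vehicle and make recovery look early. Dividing by protein, triglyceride labeling or total cholesterol won't help, because none tracks the local pool. I need to dissolve the membranes and give every sample the same excess of cholesterol.

1. I will rinse triplicate treated and vehicle wells identically, collecting before washout and at 15, 30, 60, 90 and 120 minutes.
2. Each well gets 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. I will save some lysate for protein measurement.
3. I will vortex 10 µL lysate into 100 µL mixed micelles made of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate, then ice it for five minutes. This is the step that removes the bias.
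4. I will add about 10 nmol radiolabeled oleoyl-CoA bound to albumin and shake at 37°C for exactly ten minutes.
5. After stopping with chloroform:methanol (2:1) and adding 50 µg cholesteryl oleate carrier, I will run the extract on TLC in petroleum ether:diethyl ether:acetic acid (90:10:1) and count the ester band.
6. Activity equals (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed). I will graph it as a percentage of vehicle at each time.

Could detergent and dilution erase the inhibition? K-604 inhibition survives this preparation, but I will confirm that unwashed cells give a dose response, and check linearity with time and protein. Recovery in roughly an hour is plausible, though N2a timing may differ. If activity still overshoots, I will examine cholesterol saturation and ACAT abundance.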